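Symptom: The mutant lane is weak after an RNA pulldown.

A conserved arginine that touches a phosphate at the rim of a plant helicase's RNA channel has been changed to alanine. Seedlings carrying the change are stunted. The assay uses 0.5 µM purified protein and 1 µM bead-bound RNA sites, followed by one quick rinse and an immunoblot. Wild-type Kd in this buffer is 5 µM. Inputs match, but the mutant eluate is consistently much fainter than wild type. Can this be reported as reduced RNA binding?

Report it as reduced RNA binding under these conditions, once the routine controls pass.

Losing one peripheral backbone contact can leave a band almost unchanged when a long channel binds tightly and the reagents are far above Kd. Here, however, the wild-type Kd is five times the RNA site concentration. Binding is already marginal, so recovery should respond readily to a change in affinity.

1. Confirm the working range. With total protein P, total sites R and S = P + R + Kd, the bound fraction of protein is [S − sqrt(S² − 4PR)] / (2P). Wild type is only about 16% bound before rinsing. A threefold weaker mutant would be about 6% bound, and a tenfold weaker one about 2%. A modest affinity loss is enough to explain the pale lane.

2. Quantify as usual. Use exposures in the linear range, subtract the signal from beads without RNA, divide by input, and compare independent repeats.

3. Keep the rinse identical across tubes. Without rebinding, retention is exp(−koff × t), where koff is the dissociation rate and t is rinse time. Faster release can widen the gap, so the band ratio should not be quoted as a Kd ratio.

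4. Check protein quality. Compare size-exclusion profiles or melting curves, since misfolding would also reduce recovery.

5. State the conclusion at the level measured. The mutant is recovered less efficiently on RNA in this buffer. That could contribute to the stunting, although an exposed residue may have other roles, including contact with proteins.

Findings for single-contact mutants differ among laboratories, so check the size of this defect directly. A gel shift that titrates protein against trace RNA is suitable if the complex survives electrophoresis. Otherwise, try biolayer interferometry. The pulldown itself needs no redesign.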